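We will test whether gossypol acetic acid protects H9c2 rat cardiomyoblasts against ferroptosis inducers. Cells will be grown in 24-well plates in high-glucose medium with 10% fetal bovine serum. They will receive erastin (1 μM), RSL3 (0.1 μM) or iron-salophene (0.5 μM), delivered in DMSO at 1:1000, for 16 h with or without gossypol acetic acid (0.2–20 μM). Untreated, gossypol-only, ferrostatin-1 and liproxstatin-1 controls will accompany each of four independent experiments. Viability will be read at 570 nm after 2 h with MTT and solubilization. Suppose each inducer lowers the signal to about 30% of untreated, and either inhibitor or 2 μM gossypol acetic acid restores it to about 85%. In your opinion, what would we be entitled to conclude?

Let's follow the signal from dosing to absorbance. The inducers arrive in 0.1% DMSO, perhaps 0.2% with a second compound, which H9c2 cells normally tolerate well. Solvent would have to cause a large loss to explain a fall to 30%, and that loss would not be expected to reverse with both ferrostatin-1 and liproxstatin-1. Matching DMSO across wells is sensible, but it is not a credible explanation here.

Next, gossypol can bind serum protein, enter membranes or bind iron. Serum binding means that 2 μM is a nominal concentration. Could it simply intercept the inducer in the medium? That is conceivable for an iron complex, but unlikely to explain equal rescue from three chemically different agents. Binding cellular iron or trapping lipid radicals would be real protection.

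Then surviving cells turn MTT into formazan, while detached cells and debris leave with any medium we remove. Gossypol is a polyphenol, so it might reduce MTT directly or change reduction per cell. But it would have to supply 55% of the untreated signal. Direct chemistry at 2 μM is very unlikely to manage that, and a metabolic boost would require the survivors to nearly triple their output. Either should be conspicuous in our gossypol-only wells. Finally, all wells undergo the same solubilization, and so little gossypol adds negligible absorbance at 570 nm.

Provided gossypol alone reads near untreated, we can conclude that 2 μM gossypol acetic acid substantially protects H9c2 cells from ferroptotic loss of viability, as measured by MTT at 16 hours. The three inducers and rescue by both reference inhibitors support that identification. We have not established its mechanism, equal potency with those inhibitors, or protection in the heart. A dye-exclusion assay and a lipid peroxidation measurement would be useful next steps.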